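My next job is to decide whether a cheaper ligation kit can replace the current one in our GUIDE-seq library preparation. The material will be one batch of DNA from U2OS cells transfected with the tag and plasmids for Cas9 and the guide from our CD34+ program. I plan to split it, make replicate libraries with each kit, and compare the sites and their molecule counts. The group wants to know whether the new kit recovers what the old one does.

Seeing this guide paired with U2OS cells makes me ask whether I need primary cells and a homology search. I would if the result were meant to show that the guide is specific. Cell-line hits can all be at background in ribonucleoprotein-treated CD34+ cells while other, merely predicted sites have indels, so that claim takes deep sequencing of both lists in the cells to be treated.

But my question is whether two kits recover the same tagged molecules from one tube of DNA. A site with no tag in that DNA is unavailable to both, and a site that the current kit cannot detect is no part of the standard I have to match. Sequencing CD34+ cells would tell me nothing about ligation.

So the plan stands. I will use equal DNA inputs, downsample to equal depth and apply the same calling settings. Variation among the current kit's replicates will be my yardstick. If the cheaper kit recovers the consistently detected sites with comparable molecule counts, we switch. If it repeatedly loses them, we keep the current kit.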